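A clipped band near 33 kDa persists on blots of annexin A2 from serum-grown endothelial cells even when the protease plasmin is blocked. A second protease, probably from the serum, cuts at almost the same place. Plasmin looks unimportant, yet preserving the protein takes inhibitors of both. Whenever two agents produce one outcome, either can hide the other's removal.

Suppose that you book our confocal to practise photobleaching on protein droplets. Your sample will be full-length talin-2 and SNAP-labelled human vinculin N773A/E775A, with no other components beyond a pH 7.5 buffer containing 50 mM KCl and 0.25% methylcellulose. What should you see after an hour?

This sample also has only one of two agents disabled. Vinculin's two head–tail contacts correspond to the proteases, and its closed shape to the persistent band. Your mutant leaves one contact holding, so expect essentially nothing to bleach. You might wrongly conclude that releasing vinculin has no bearing on condensation.

Here the double block has to be built into the protein. Before booking, prepare full-length vinculin with K944Q/R945Q/K1061Q as well as N773A/E775A, because talin-2 without another activator needs both contacts disrupted. The talin-binding D1 fragment won't substitute. Titrate both proteins from 1 to 6 µM, and bleach droplets at matched ages, since recovery slows as they mature.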